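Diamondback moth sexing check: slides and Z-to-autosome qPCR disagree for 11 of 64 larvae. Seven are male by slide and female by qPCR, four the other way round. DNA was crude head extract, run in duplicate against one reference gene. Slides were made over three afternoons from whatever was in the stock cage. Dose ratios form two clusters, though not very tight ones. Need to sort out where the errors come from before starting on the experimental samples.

My best bet is that the qPCR accounts for most of this. One versus two Z copies is only one cycle, which crude extract, duplicates and a single reference can easily blur. Slides probably contribute too, since young larvae or poor squashes can make females look male. That could explain the seven, but less readily the four, unless debris was scored as a W body.

First I'll mark the 11 on the ratio plot and have their slides or photographs rescored blind among some concordant ones. Intermediate ratios, late Cqs or duplicates over 0.3 cycles apart implicate qPCR. Solid female ratios with small or poorly stained nuclei implicate slides. If both calls are convincing, I'll look for swapped labels, especially opposite mismatches from the same afternoon.

Then I'll purify the remaining extract from those 11 and rerun it in triplicate against two autosomal references, with adults sexed by genitalia on every plate. A dilution series should show matched efficiencies of 90 to 110%. If diluting crude extract tenfold adds well under 3.3 cycles, it's inhibited.

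For the experiment, I'll use fourth instars, note whether testes show through the dorsal cuticle, and call poor slides unscorable rather than male. If clean DNA still doesn't separate known adults, I'll change the Z target or try digital PCR.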